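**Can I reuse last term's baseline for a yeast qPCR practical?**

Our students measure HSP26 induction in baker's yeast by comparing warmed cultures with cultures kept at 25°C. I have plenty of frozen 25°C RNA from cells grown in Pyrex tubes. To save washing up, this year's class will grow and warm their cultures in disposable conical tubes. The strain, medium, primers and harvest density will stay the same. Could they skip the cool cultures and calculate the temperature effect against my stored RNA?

**Best answer:** Run a small check first, because your students would be changing the container along with the temperature. Any response to the container would be counted as a response to heat.

There is a precedent in the bacterium *Rhodococcus equi*, whose vapA gene can be strongly expressed in plastic under otherwise repressing conditions. Support for that is limited, and it may not apply to yeast at all.

Start three separate cultures in glass. Divide each between glass and the class's conicals, covering every lot you will hand out, and grow them at 25°C. Match volume, agitation and tube shape as closely as possible. Collect them at the same growth phase, since HSP26 also rises as growth slows, and preserve the RNA quickly. Normalize HSP26 to stable reference genes, express it relative to the fresh glass cultures, and run your stored RNA alongside.

If everything agrees within culture-to-culture variation, go ahead and note the lot numbers. If the conicals differ, have the class use glass. Repeat the check when you restock, even with an identical product.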